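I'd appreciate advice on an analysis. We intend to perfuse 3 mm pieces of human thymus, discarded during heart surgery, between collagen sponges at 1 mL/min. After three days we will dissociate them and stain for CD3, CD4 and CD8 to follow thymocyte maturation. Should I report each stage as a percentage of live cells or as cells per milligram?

Both figures describe only what remains in a sample that is being continuously washed. When a population has few firm attachments, some of it can be swept out, and if certain members go more easily, the remainder changes composition without any individual changing at all.

Thymocytes spill readily from cut thymus. If immature cells leave preferentially, percentages would suggest maturation that never occurred, while counts per milligram could suggest death. Neither denominator repairs that.

Tonsil and adenoid pieces lose immune cells in collagen sponges, probably because those cells are loosely held. Embedding them in 0.5% agarose improves retention and viability. That benefit isn't established for thymus, so test it before settling the analysis.

Divide one thymus among fresh baseline pieces, sponge chambers and agarose chambers. For the last, use four cubes in 300 µL at 40 °C, with no sponges, and perfuse identically once set. On day three, count and stain cells from both tissue and medium. For each stage, calculate tissue cells divided by tissue plus medium cells. If agarose raises retention without costing viability, use it throughout, and report percentages relative to the fresh baseline with each stage's retention beside them.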